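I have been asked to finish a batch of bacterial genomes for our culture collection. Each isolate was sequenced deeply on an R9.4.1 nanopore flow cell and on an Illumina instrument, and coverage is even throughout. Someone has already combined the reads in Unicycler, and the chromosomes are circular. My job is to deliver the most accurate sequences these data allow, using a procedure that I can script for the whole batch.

The usual choice is to polish hybrid assemblies with short reads only, but that tends to strand several dozen errors per genome. They probably persist because many sit in repeated sequence, where a short read cannot tell one copy from another.

What I need is to exchange those stubborn mistakes for easy ones. Medaka does that by using the nanopore reads to repair difficult sites while introducing mostly homopolymer length errors. The count climbs from tens into the thousands, then falls to single figures once NextPolish has applied the Illumina data.

My script will therefore call medaka once, with the model for our basecaller, and feed the result straight into four NextPolish rounds. No Racon step will follow medaka. I'll put the quality check at the very end, since a check between stages would reject the better route, and I'll never release the intermediate file.

The gain may vary with species. For a few isolates I'll also run NextPolish alone and judge the conflicting sites from the long and short read alignments.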